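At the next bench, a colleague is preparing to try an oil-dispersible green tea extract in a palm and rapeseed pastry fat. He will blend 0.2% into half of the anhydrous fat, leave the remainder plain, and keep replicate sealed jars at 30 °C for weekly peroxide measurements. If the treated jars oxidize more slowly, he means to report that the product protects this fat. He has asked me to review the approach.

An extract can change a comparison's pH when there is a water phase for it to acidify. In milk-free margarine, a commercial green tea extract drops that phase from nearly pH 8 to just over 4, so the control needs matching. This pastry fat is anhydrous. Whatever acids the product carries, and wherever they came from, neither set of jars has a water-phase pH to match. Plain fat is the correct control for his claim about the product. He should run the jars as planned and report slower peroxide formation as protection.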